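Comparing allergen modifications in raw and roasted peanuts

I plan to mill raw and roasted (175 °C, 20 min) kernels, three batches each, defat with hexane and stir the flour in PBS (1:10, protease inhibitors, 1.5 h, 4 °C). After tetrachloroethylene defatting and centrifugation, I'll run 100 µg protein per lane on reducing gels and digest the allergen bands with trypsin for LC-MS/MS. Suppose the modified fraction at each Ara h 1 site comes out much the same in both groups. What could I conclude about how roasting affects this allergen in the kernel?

Let's follow Ara h 1 from the kernel to the spectrometer and ask whether we lose the same molecules from both groups. From raw flour, cold PBS recovers a reasonable share. Roasting at 175 °C, however, unfolds, aggregates and cross-links the protein, and much of it becomes insoluble. The chemistry we want to measure helps cause that insolubility, so the most modified molecules are preferentially discarded in the roasted pellet. Loading 100 µg per lane hides the difference in yield without correcting the selection.

Is that enough to matter? As a rough illustration, suppose a site is 2% modified in raw kernels. After roasting, we recover a fifth of the Ara h 1, still 2% modified, while the remainder is 15% modified. The kernel value is about 12%, a sixfold rise, yet we measure no change. A severalfold fall in Ara h 1 recovery is quite plausible after this roast, so we can't assume the losses cancel.

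The gel then selects in the same direction. Reduction breaks disulfides but leaves Maillard and dityrosine cross-links intact, so modified oligomers run as a smear or stay in the well. Cutting the usual band near 63 kDa again favours the least altered survivors.

We could therefore conclude only that the PBS-soluble Ara h 1 in the excised bands is similarly modified at the sites we measured. That would not show that roasting leaves the allergen unchanged in the kernel, where the likeliest situation is more modification in material we never analysed. To find out, we should measure Ara h 1 recovery per gram of flour, extract the pellets with SDS and reductant, and digest any remaining residue directly. We should also include the high-mass gel regions, then weight each fraction by its Ara h 1 content, estimated from peptides unlikely to be modified.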